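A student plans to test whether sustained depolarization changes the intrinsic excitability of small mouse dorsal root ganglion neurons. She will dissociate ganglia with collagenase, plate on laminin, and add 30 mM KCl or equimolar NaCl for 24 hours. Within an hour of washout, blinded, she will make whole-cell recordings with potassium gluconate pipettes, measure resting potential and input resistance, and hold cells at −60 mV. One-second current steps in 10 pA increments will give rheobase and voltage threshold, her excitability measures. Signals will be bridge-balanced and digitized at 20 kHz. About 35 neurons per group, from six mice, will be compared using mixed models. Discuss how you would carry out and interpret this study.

Adding 30 mM KCl to medium containing about 5 mM moves the potassium equilibrium potential from roughly −88 to −37 mV, so I expect substantial depolarization. It also adds roughly 60 mOsm, but the NaCl control matches that. Holding at −60 mV removes resting potential differences as a trivial explanation.

Could the effect fade before she records? Potassium washes out in seconds to minutes, whereas changes in channel abundance built over a day should generally take hours to reverse. Her window therefore seems reasonable for detecting persistent adaptation. Resolution looks adequate too. With an input resistance of roughly 500 megohms, each 10 pA step gives about 5 mV, against a rheobase of perhaps 50 to 300 pA. Sampling at 20 kHz comfortably captures spikes lasting a few milliseconds.

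My remaining concern is how little of the neuron's operating range she measures. Rheobase and voltage threshold both describe the first spike, which often arrives within tens of milliseconds and draws on a rested pool of sodium channels. Firing for the rest of the second depends on how quickly those channels recover between spikes, compared with how quickly slow inactivation and potassium currents accumulate. A neuron could have enough reserve to start one spike normally, yet fall from ten spikes to two under stronger drive. Since these cells encode stimulus intensity through repeated firing, that would be a major excitability change which both of her measures could miss.

I would keep the design with one addition: continue the one-second steps to about three or four times rheobase, and compare spike count against injected current, including whether each cell fires once or repeatedly. This costs only a few minutes per cell. I can't predict which measure will change, but I'm fairly sure that reading unchanged rheobase and threshold as unchanged excitability would risk a false negative.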